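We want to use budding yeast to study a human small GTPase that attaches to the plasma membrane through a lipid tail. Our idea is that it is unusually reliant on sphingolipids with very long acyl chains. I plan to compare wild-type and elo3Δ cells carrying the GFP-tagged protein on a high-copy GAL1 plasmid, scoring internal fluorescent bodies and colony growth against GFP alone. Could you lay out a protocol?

Include GFP with a minimal plasma membrane anchor, and make it the main comparison for your GTPase. When overexpressed this way in elo3Δ cells, anchored GFP collects in cytoplasmic inclusions in a large majority of cells and impairs growth. GFP alone stays diffuse. You could therefore obtain both of your hoped-for phenotypes from a protein with no GTPase domain. Broadly impaired delivery of plasma membrane proteins is the likely explanation, but you need the control whatever the cause.

Begin by adding the yeast Ras2 tail to the C terminus of GFP in your existing backbone. Confirm that it lines the plasma membrane of wild-type cells, which should grow normally.

Next, transform both backgrounds with four plasmids: the GTPase fusion, anchored GFP, GFP alone and empty vector. The last two tell you what GFP expression and the deletion do by themselves. Measure the proteins on a GFP immunoblot and aim for similar amounts.

For localization, induce with galactose for 6 hours, take images with fixed settings, and count the share of cells with inclusions. For growth, spot a tenfold dilution series of all eight strains on galactose agar and read it after 3 days at 30°C.

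Should both anchored proteins impair growth, try matching their measured abundance and then dividing elo3Δ growth by wild-type growth for each. Only the part of the GTPase defect that exceeds the control's might be specific. That reading remains tentative, as each protein could be burdening the cell in its own way.

Finally, consider the two assays independently. A GTPase response alongside correctly localized, unaffected anchored GFP would strengthen your idea. For any assay in which anchored GFP behaves much like the GTPase, conclude that it has not shown an unusual reliance on these lipids.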